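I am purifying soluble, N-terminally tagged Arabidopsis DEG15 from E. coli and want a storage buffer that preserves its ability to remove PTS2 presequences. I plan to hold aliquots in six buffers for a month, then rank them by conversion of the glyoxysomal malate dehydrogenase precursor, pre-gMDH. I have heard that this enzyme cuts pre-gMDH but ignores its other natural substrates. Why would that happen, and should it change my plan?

That is the reported behaviour: pre-gMDH matures whether or not calcium and calmodulin are present, while thiolase and citrate synthase precursors stay intact. The likely cause is general protease activity. Some preparations digest β-casein, and at least one unrelated protease is also said to cut pre-gMDH at the correct site. However, a weak but specific enzyme could look the same if the other two precursors were hard to cleave in the assay. Your ranking might therefore preserve the wrong activity, so check the fresh batch first.

1. Make all three precursors with 35S label in reticulocyte lysate, and clear them at 50,000 × g for 20 min.

2. Mix 10 µL of each with 10 µL enzyme, either in 2 mM Ca2+ plus calmodulin or in 2.5 mM EDTA/EGTA. Choose and record your enzyme and calmodulin concentrations. Include buffer-only and inactive-enzyme reactions.

3. Incubate at 30 °C for 3 h or overnight, then run SDS-PAGE. The batch passes if all three yield mature-sized bands that the controls lack.

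4. If only pre-gMDH is cut, repeat beside non-denatured cotyledon extracts from wild-type and deg15 knockout plants. The two failures are inconclusive until you know those substrates can be processed.

5. If the wild-type extract alone processes them, your batch is deficient or lacks a plant factor, and you need another enzyme source or a plant assay. If wild type fails on a precursor, or the knockout cuts it equally, you have no valid positive control for it. Leave the batch unjudged and pursue your processing questions in plants, by expressing DEG15 with its C-terminal PTS1 intact in stable knockout lines and immunoblotting for gMDH and thiolase.

Start the month of storage only with a batch that passes, and choose the buffer that best preserves processing of all three precursors.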